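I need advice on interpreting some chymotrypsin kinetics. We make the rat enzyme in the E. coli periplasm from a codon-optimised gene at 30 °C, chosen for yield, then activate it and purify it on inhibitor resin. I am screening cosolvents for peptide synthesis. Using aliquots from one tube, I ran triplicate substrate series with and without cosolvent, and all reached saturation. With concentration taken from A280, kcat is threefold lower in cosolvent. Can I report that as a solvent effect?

Most people would fit both sets of curves and take the kcat ratio, and that is right here. Codon usage and expression temperature can distort comparisons between differently produced batches of a difficult enzyme, even after inhibitor purification. Your aliquots came from one tube, so they share that history, and any error in the starting active concentration cancels.

Fit v = Vmax[S]/(Km + [S]) to each series, divide Vmax with cosolvent by Vmax without, and report the solvent effect with its confidence interval. State that the absolute kcat values rest on A280.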